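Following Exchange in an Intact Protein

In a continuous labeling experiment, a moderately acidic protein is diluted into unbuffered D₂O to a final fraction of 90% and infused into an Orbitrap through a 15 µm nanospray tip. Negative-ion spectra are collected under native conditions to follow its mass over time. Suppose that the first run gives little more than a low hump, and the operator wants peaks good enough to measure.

The customary response is to add more protein or desalt again, but both leave the likely cause in place. D₂O itself can flatten negative-ion protein spectra, seemingly by multiplying sodium adducts, although extremely acidic proteins may escape.

Make an identical dilution into H₂O and compare signal-to-noise in both polarities without retuning. Isotope broadening costs some signal in either polarity, whereas a far greater negative-mode loss points to suppression. Then fit an emitter of about 1 µm, add ammonium acetate or apply in-source activation. Expect incomplete recovery, and verify it on your own protein, since the evidence covers few analytes.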